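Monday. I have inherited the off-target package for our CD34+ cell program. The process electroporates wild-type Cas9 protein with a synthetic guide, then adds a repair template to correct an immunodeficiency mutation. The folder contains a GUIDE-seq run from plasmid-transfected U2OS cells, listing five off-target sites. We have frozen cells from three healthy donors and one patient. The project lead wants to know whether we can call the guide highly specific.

My first impulse is to order five primer pairs. Plasmid keeps Cas9 around for days, so surely U2OS was the harsher test? But more editing overall doesn't mean editing at the same places. Tag capture can overlook infrequent breaks, and sites may change rank with chromatin, repair and delivery. I could get five negatives in CD34+ cells while an unlisted site carries indels.

So the decision that matters most is what goes on the panel. I will run COSMID across the genome, allowing up to three mismatches in the 19 bases nearest the PAM, and add every result to the five. That probably means dozens of amplicons. Silence in U2OS is no reason to remove any of them.

Next I will edit CD34+ cells with our actual nuclease, dose and electroporation settings, keep an unedited portion from each donor, and deep-sequence the entire panel in both. I care about a few tenths of a percent, so each site needs its own background estimate and plenty of input genomes. Weak signals must repeat in other donors, ideally including the patient.

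If something is edited, I will try high-fidelity Cas9 and resequence it, checking that on-target indels, template integration and viability hold up. I won't count on a shortened guide, which may help one site and leave another.

My report will give the origin of each candidate, the number tested with each nuclease and the detection limit. It will also say that unlisted sites, large deletions and rearrangements remain outside this assay's view.

The evidence for such misses is thin, and I can't say how common they are. Comparing confirmed sites against the two source lists will show whether it happened to us. Until then, “highly specific” stays out of the draft.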